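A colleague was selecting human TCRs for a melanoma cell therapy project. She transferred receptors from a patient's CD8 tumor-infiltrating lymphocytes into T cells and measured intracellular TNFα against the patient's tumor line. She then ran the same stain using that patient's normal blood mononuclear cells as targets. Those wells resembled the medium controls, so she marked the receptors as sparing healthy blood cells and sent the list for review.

Negative TNFα cannot clear these receptors. Normal cells may present enough antigen to trigger degranulation while eliciting hardly any cytokine. She should repeat the five-hour coculture with labeled targets and anti-CD107a present throughout, adding brefeldin A and monensin after one hour. Either marker indicates self-reactivity if it reproducibly exceeds the higher of the medium and irrelevant-TCR backgrounds by three negative-control standard deviations. Evidence for this gap comes from a few mouse receptors, so she should titrate a known peptide to compare both readouts in her human system.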